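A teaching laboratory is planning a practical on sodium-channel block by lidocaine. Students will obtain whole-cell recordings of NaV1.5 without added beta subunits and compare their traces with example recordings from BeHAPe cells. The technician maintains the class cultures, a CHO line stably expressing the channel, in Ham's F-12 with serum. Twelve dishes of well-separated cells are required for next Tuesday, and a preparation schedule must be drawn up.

A gigaohm seal forms best on smooth membrane, and cell lines differ in how well their membranes tolerate handling. In BeHAPe cells, fresh medium and trituration provoke blebs that hinder sealing. That line is therefore lifted with Versene the day before use, kept in conditioned medium begun over a week earlier, separated through 10 µm mesh with little pipetting, and recorded within roughly 30 minutes of entering the bath.

In this practical, BeHAPe cells supply only the example traces. The students will patch CHO cells, which tolerate routine dissociation. Omitting beta subunits gives no cause for concern either, since the BeHAPe defect persists when they are restored and probably reflects an unrelated mutation.

The standard schedule is appropriate. Detach a healthy, subconfluent culture with the usual reagent, resuspend it in fresh F-12 with serum, and triturate to single cells. Seed the twelve dishes thinly and allow the cells to attach. Students should then select isolated cells, establish a stable baseline and apply lidocaine, monitoring seal and access resistance as in any recording.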